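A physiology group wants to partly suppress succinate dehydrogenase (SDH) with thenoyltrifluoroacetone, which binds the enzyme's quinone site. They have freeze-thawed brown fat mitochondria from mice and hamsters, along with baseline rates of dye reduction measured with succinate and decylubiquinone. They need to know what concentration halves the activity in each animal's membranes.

Quinone and inhibitor compete for one site. For simple competition, v = Vmax[Q]/(Km(1 + [I]/Ki) + [Q]), so the rate halves at IC50 = Ki(1 + [Q]/Km). Adding decylubiquinone therefore inflates IC50, possibly unequally between species.

So add none. Let the membrane's own quinone carry electrons from succinate to cytochrome c, and read 550 nm with cyanide present. Match uninhibited SDH activities, since these also affect IC50.

This path crosses complex III, so titrate again with glycerol-3-phosphate, which shares that complex and native quinone but bypasses SDH. A much higher IC50 there implicates SDH.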